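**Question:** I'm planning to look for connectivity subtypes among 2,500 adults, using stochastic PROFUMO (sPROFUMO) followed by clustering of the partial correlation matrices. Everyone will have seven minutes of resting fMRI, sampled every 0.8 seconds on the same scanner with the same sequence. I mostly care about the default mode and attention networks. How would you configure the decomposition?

**Best answer:** The standard fear is that clusters will just reflect scanning sites, but your single scanner and sequence dispose of that.

I'd think harder about the number of sources, which you supply as an input. A model can't object to a bad input, so it distorts whatever it is allowed to estimate. Plant virologists meet this when counting the genomes that start an infection in a cell from the overlap of two reporter colours. If they impose equal colour shares when the shares are unequal, the shortage of two-colour cells gets read as fewer founders.

For you, the imposed quantity is the mode count, and the distortion would land in the edges. A coarse mode gives several distinct subcomponents one time course, which probably generates spurious edges that vary by person. You might cluster those and call them subtypes.

Although fewer edges sounds safer, large-cohort sPROFUMO connectivity is sparser and much more similar between people at 100–150 modes than at 25, short scans included. You keep your broad networks and gain overlapping subcomponents. Smooth to about 5 mm FWHM and run 25, 100 and 150. Count usable modes at group and subject level, because classic PROFUMO can collapse to about 40 and changing version isn't necessarily enough. Then select the fit that best predicts a separate trait under cross-validation, and cluster its edges, including those of the added modes.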